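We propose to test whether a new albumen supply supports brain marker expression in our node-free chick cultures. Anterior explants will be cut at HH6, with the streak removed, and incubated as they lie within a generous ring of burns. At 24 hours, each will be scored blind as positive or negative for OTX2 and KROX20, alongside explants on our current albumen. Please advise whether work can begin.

Review: I paused over the unjoined cut and the generous enclosure, because together they allow developing tissue to wander. The two neural halves can meet at the front and double back into the opening, often leaving OTX2 posterior to KROX20. Had the aim involved shape or order, I would have asked for touching edges and a tight, complete barrier.

But the score is only whether each marker appears. Loose confinement is adequate for that at 24 hours, and explants of this stage normally express both. An inverted brain still counts as positive.

Work can begin with the mounting described. Score a marker wherever it occurs, count each explant once however many patches it has, and compare the proportions positive between albumen supplies.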